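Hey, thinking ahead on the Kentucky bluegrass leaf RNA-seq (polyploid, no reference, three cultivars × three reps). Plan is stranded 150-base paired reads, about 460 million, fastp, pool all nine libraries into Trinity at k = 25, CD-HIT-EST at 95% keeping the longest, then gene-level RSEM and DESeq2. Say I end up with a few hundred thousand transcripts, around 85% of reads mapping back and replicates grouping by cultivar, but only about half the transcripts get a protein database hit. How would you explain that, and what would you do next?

That's a normal result for a de novo polyploid grass assembly, and I'd go ahead with the expression analysis.

Trinity produces many short, weakly expressed contigs, including UTR fragments, noncoding RNAs, intronic pieces and repeats. These often lack a protein match, but contribute far more to the transcript count than to the read count. Your 85% mapping and replicate grouping also suggest a usable reference.

Pooling cultivars could stitch some homeologs or alleles together, but those chimeras would generally still encode recognisable proteins and get hits, so they wouldn't explain the missing half. They mainly limit claims about individual gene copies, which your 95% clustering already tends to merge.

Next, I'd run BUSCO with the Poales set, predict ORFs with TransDecoder, and tabulate hit rate by length and expression. I'd expect long, well-expressed transcripts to be mostly annotated. Then filter low-count genes, run DESeq2, and use the expressed, annotated genes as your enrichment background. Keep any well-expressed genes without hits in the differential analysis too.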